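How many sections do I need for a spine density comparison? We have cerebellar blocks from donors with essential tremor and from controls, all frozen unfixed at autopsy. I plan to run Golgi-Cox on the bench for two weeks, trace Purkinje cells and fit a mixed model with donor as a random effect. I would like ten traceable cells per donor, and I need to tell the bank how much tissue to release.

Change the incubation before estimating this, because it largely sets your yield. Thawed, unfixed brain digests itself on the bench, probably before the stain gets inside. You could see only about a quarter of the neurons that cold staining reveals, and your model could mistake decay for disease-related spine loss.

Request a spare piece and stain it near 0 °C. Chill a solution containing 1% each of mercuric chloride, potassium dichromate and potassium chromate. Barely thaw the tissue, trim it to 3 mm and immerse it immediately. Keep the sealed jar in ice water, in darkness, for 30 days, renewing the chilled solution on days 1, 8, 15, 22 and 28. After three days in 30% sucrose, cut 100 µm cryosections.

Count the traceable cells per section, divide ten by that figure, and add a margin for donor variation. The evidence for cold staining rests on few replicates, so check spine filling in this pilot too. Distal branches may stay unfilled, so sample comparable proximal territory, matching region and depth across both groups.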